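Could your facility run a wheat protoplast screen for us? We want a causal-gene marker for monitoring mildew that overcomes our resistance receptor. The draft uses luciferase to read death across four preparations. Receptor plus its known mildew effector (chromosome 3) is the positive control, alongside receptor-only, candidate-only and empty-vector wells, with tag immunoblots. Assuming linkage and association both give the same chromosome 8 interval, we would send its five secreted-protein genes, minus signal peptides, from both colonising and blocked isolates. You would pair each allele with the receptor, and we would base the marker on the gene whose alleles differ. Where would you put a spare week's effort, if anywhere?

The known effector is on chromosome 3, yet the difference between colonising and blocked isolates would map to chromosome 8. If these isolates escaped by altering or losing that effector, I would expect the mapping to point to chromosome 3. Agreement between linkage and association makes population structure an unlikely explanation, so I need to consider what a second locus could be doing.

It might encode another effector that the receptor recognises. The draft handles that well, since the allele from blocked isolates would kill protoplasts with the receptor and the allele from colonising isolates would not. But if colonising isolates still express a recognisable chromosome 3 effector, losing a second trigger should not free them. The interval could instead encode a suppressor that prevents the receptor from responding to the first.

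A suppressor would be invisible in these pairings. With only candidate and receptor present, there is no death to suppress, so both alleles would leave luciferase high. The positive control would work, the blots would show protein, and we could discard all five genes with the causal one among them.

The other risks look smaller. Candidate-only wells expose toxicity, receptor-only wells expose autoactivity, and immunoblots catch failed expression. Removing signal peptides suits proteins that act inside the host cell, and four preparations should reveal a strong effect. More replication would not supply the missing trigger.

I would run the screen and spend the spare week adding wells containing receptor, known effector and each candidate allele together. That means ten more combinations from existing constructs, compared with receptor plus effector at equal total DNA, using an effector dose that gives clear but submaximal death. If a colonising allele restores luciferase more than its counterpart, I would build the marker on that suppressor. If a blocked allele alone triggers death in the original pairings, I would build it on that second effector. If neither test separates the alleles, the difference may lie in expression, and I would describe any chromosome 8 marker only as linked.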